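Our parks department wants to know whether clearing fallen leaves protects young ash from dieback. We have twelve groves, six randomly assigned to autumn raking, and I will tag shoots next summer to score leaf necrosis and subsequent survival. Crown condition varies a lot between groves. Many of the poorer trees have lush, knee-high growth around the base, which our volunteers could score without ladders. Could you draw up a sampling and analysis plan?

The most important choice is to compare the same kind of shoot in every grove. That lush basal growth probably includes vigorous collar sprouts, which can show little necrosis or mortality despite their sick hosts and nearness to litter. Whichever treatment had more of them tagged could look protective.

1. Tag the terminal shoots of two reachable branches per tree. Record shoot origin, crown dieback and overhead tree cover. Any sprouts you follow should be extras with differently coloured tags.

2. In September, have volunteers count all leaves, necrotic leaves and leaf scars.

3. Check survival in spring. Enter a shoot as missing if girdling below the year's growth killed it, because that death may be unrelated to its leaves.

4. If you continue another year, move tags from dead shoots to ordinary branches, and from dead trees to symptomatic neighbours.

5. Within groves and years, chart both outcomes by origin and leaf number. Treat shoots with more than 20 leaves separately, adjusting that threshold if the charts warrant it. This check matters because the sprout effect rests on sparse observations and may not apply to weak sprouts. If vigorous shoots are rare, leave them out and say how many there were.

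6. For ordinary shoots, fit linked binomial models with logit links and random effects for tree and grove-by-year. Predict necrosis from raking, crown status and cover. Predict death from these plus necrosis probability and defoliation. For the overall effect of raking on death, also fit without those last two terms, since raking may act through them. Add a grove effect if you have several years.

7. Rerun with the vigorous shoots added and report any change. Zero deaths among n sprouts gives an upper 95% limit of about 3/n, or more if they are clustered.

These scores describe damage. To assess spore production from the remaining litter, overwinter fallen rachises, incubate them moist and score apothecia.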